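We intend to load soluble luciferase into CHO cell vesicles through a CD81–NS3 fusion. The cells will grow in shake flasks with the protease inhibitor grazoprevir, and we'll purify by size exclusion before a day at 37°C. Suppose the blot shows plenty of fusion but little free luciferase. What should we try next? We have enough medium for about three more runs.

Look first at where you are asking the cut to happen. You suppress it throughout production, which leaves everything to the isolated vesicles. In any such scheme, poor conversion invites longer and longer incubations, but those help only if the reaction is still running.

In the related CD63–NS3–Cre system in 293 cells, it effectively is not. Cargo loaded under asunaprevir stays almost completely anchored through 72 hours of warming. Even drug-free vesicles stop cleaving once isolated, so leftover inhibitor is not a sufficient explanation, and the cause is unknown. Your cells, anchor, cargo and drug all differ, which makes this a suspicion. Still, you could spend all three runs adjusting a step that contributes nothing.

Use the next run to omit the inhibitor altogether. With Cre, uninhibited cleavage appears slow enough for the fusion to load and then release its cargo. Keep a small inhibited flask for comparison, harvest both at 48 hours, and purify at 4°C. Measure free luciferase per particle, since cutting too early could give a high cleaved fraction but poor loading. Also blot aliquots after 0, 24 and 72 hours at 37°C. If your system matches, the drug-free vesicles should start with more free cargo, and neither preparation should gain any. In that case, drop both the inhibitor and the warm step.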